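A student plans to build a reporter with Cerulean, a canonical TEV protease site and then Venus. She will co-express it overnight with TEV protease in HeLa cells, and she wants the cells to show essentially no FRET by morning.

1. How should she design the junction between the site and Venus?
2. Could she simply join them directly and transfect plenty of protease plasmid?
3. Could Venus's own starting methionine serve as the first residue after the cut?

1. She should keep glycine at P1′, the position just after the cut, and put FLAG directly after it. In these reporters, that gives nearly complete cleavage with a modest amount of protease plasmid.

2. No. In HeLa cells, a canonical site right before Venus is only partly cut overnight, even at a high protease dose. She should expect more than half of the FRET to remain.

3. No. Methionine at P1′ nearly abolishes cleavage in this setting, despite being tolerated in vitro. She should clone the site with its glycine, then FLAG, then Venus.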